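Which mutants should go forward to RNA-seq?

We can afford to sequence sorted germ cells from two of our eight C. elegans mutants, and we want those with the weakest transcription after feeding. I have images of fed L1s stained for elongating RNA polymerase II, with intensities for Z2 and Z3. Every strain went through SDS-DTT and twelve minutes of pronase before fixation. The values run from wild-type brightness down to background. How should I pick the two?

Most people would sort by intensity and take the bottom two. That could spend your budget on the two strains that are hardest to permeabilize. Twelve minutes is too long for a strain that opens in 7 and too short for one needing 15–30, and genotype will not tell you which you have.

Build the shortlist from a fresh staining. Start with similar pellets, and view a 1–2 µL drop from each digest every few minutes. The moment broken pieces and free cells become more numerous, add 900 µL L-15 with fetal bovine serum to that tube alone, note the time, wash and fix. Any strain that is unbroken at half an hour and unstained should remain unranked.

In animals with stained somatic nuclei, calculate mean germ nucleus fluorescence divided by that of the nearest somatic nucleus in the same slice. Average per worm, then rank the strains. This assumes your mutations leave somatic transcription alone. The influence of digestion time on staining has not been tested systematically, so plot ratio against time across one strain's replicates before committing.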